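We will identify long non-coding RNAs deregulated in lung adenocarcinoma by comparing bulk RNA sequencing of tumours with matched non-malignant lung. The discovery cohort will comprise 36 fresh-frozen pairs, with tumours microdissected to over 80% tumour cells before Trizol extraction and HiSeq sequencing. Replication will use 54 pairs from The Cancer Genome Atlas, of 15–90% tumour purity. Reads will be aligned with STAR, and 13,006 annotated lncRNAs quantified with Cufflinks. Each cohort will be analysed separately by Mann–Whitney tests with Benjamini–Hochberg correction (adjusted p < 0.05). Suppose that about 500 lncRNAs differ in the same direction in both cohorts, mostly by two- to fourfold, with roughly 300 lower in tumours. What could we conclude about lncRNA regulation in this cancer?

We could conclude that about 500 lncRNAs differ reproducibly in abundance between tumour and lung tissue, but not that they are deregulated within the cancer cells. Many, especially among the 300 lower in tumours, may reflect which cells were sampled.

Non-malignant lung is a mixture of endothelium, macrophages, fibroblasts and several epithelial types. The alveolar type II cells from which most adenocarcinomas are thought to arise are a minority, whereas our microdissected tumours will be over 80% malignant epithelium. Because lncRNAs are often specific to a cell type, this matters at the effect sizes expected. As a rough example, if endothelium falls from 25% of the sample to 5%, an endothelial lncRNA falls fivefold with no change in any cell. Likewise, an epithelial transcript could rise two- to fourfold through enrichment alone.

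Replication will not remove this bias. The Cancer Genome Atlas tumours are less pure, but they too have lost normal alveolar tissue and gained epithelium, so many shifts will run in the same direction. Patient matching and multiple-testing correction do not address it either.

We will therefore treat the list as candidates, map each to cell types using single-cell lung data, and test whether differences survive adjustment for estimated composition. We will call a lncRNA deregulated only where malignant cells differ from normal alveolar epithelium in sorted cells, single-cell data or in situ hybridisation.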